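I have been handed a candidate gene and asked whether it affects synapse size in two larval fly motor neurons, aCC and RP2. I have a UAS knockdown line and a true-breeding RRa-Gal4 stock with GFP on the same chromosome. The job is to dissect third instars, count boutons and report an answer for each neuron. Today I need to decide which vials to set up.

Most people would cross the two stocks and dissect the F1. That leaves one driver-GFP chromosome, though, so I should expect to see only aCC on muscle 1. Seeing RP2 on muscles 2, 9 and 10 generally takes two. I could end up calling the gene dispensable in a cell I had hardly targeted.

I therefore need the driver in both parents. If the hairpin is on II, I will use double balancers to make a stock homozygous for both. If it is on III, I will recombine it onto the driver chromosome in females and confirm every transgene. Either stock then gets crossed to the homozygous driver, and I will reject balancers using larval markers. My controls need two copies as well.

The evidence is qualitative and labs disagree, so I will first stain the final genotype for GFP and HRP under my conditions, noting how often each muscle is labeled. Darkness alone will not prove that Gal4 is absent. After confirming knockdown in each cell, I can count its traceable boutons.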